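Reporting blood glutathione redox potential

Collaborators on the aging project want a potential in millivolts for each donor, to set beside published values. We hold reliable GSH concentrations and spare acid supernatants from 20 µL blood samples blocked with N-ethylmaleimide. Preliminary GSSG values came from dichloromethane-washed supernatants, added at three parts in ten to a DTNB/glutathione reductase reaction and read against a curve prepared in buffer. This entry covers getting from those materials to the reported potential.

1. Set aside the preliminary GSSG values. Dichloromethane cuts the cycling rate roughly in half at this loading, so buffer calibration makes potentials about 9 mV too negative. Extracted standards would cure the offset, but the lost sensitivity would remain.
2. Wash 150 µL of spare supernatant with 750 µL of 1-octanol, shaking for two minutes. This poorly soluble solvent leaves about 95% of the activity. Chloroform and ethyl acetate suppress it even more than dichloromethane does.
3. Centrifuge, remove the upper phase, and wash twice more. Three rounds leave under 1% of the inhibitory N-ethylmaleimide, and no drying step is required.
4. Neutralize and assay beside standards given the same treatment, since acid also slows the enzyme. Subtract blanks and correct for dilution.
5. Check spike recovery and compare spare with fresh material, because prolonged N-ethylmaleimide exposure modifies GSSG. Collect again if losses appear.
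6. Calculate E = −264 + 29.6 × log₁₀([GSSG]/[GSH]²) in mV, using molar concentrations. State that this assumes pH 7.4 and 25 °C, because comparisons require matching conventions.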